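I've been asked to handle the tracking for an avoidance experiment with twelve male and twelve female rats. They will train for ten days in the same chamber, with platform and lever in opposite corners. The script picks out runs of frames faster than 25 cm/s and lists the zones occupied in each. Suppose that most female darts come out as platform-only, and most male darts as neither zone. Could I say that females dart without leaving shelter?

What bothers me is that one rule both finds the event and sets its limits. A cutoff high enough to pick out a burst excludes the gentler lead-in and tail. Whatever I then say about the event is really about its peak, and two events with the same course can look different just because they peak at different points.

So I picture two rats running from lever to platform. One sprints across the middle and coasts in, which scores as neither. The other trots across and leaps aboard, which scores as platform-only. They have made the same trip, and the script records it for neither of them. I could end up reporting a sex difference in destination when all that differs is the moment of acceleration.

That result would tell me where females move fast, then, but it wouldn't show that they stay in shelter. To learn the route I need the track around each dart. I'll add 1 s at each end, plot before, during and after in three colours, and assign the zones again. I'll check against the video that this captures whole movements, and repeat with 0.5 s and 2 s. Then I'll compare the sexes under both the original and extended labels, allowing for repeated darts from each rat. If the females' paths reach back to the lever, I'll describe those darts as arrivals at the platform.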